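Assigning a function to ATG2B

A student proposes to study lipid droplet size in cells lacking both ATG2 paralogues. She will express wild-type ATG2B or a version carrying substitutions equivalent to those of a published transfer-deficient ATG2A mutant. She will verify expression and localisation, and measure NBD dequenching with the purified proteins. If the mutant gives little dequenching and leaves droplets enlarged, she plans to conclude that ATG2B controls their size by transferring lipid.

Low dequenching can mean that a protein cannot move lipid, or that it fails to hold donor and acceptor membranes together. In ATG2A, practical experience is that transfer-deficient mutants also tether poorly in vitro. It is not known whether this extends to ATG2B, so the student should measure tethering before interpreting her rescue. A mutant with both defects could not show which activity the droplets depend on, however normal its expression and localisation.

The measurement fits into her existing assay. She should read absorbance at 405 nm in the dequenching wells, comparing mutant, wild-type ATG2B and buffer over a few matched protein concentrations, starting around 250 nM. Wells containing protein but no liposomes distinguish aggregation from tethering.

If both signals are reduced, she should check the quality of the preparation. Where tethering remains weak or cannot be read, her report should say that the result fits a need for transfer but leaves a tethering defect open. Where tethering equals wild type and transfer is lost, she can conclude that the failed rescue supports a transfer requirement.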